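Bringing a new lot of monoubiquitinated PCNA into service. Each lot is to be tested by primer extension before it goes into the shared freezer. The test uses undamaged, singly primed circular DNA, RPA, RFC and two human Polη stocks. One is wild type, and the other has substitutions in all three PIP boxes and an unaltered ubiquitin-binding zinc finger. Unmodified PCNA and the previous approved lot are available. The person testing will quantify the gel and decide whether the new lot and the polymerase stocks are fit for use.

1. Write down the expected directions. Wild type rises with PCNA and further with Ub-PCNA. The triple mutant falls below its no-clamp level with both, because its zinc finger needs at least one PIP box to give net stimulation. Treating it as a control that should stay flat would make good reagents look contaminated.

2. Prepare reactions with 1.3 nM template, 364 nM RPA, 10.4 nM RFC, 50 mM NaCl, 10 mM magnesium chloride, 1 mM ATP and 0.1 mM of each dNTP at pH 7.5. Keep to these conditions, since the inhibition is not established at other salt or protein levels.

3. Give each polymerase no clamp, PCNA, the old Ub-PCNA or the new Ub-PCNA, using 20 nM trimer. Test 0.25, 0.5 and 1 nM polymerase side by side for 10 minutes at 30°C. The series helps you find a no-clamp signal strong enough to reveal a fall.

4. Divide each clamp signal by the same polymerase's no-clamp signal at that concentration. This separates the clamp's effect from differences between enzyme stocks. Take numerical limits from replicates with verified reagents.

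5. Read wild type first. If the established clamps fail to stimulate it, troubleshoot the assay. If they work, ask whether the new lot gives the same extra rise as the old one. This is the useful evidence for a working ubiquitin, since unmodified PCNA also inhibits the mutant.

6. Check the mutant's basal activity against a reference preparation, because a weak stock is a separate problem. If it is flat or stimulated with the clamps, verify its identity and the conditions before discarding anything.

7. Make the decision. The expected directions do not prove identity or purity, so retain those checks. If the new lot matches the old on wild type and lowers extension by a normally active mutant, pass its activity test and keep both polymerase stocks.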